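Adding the death inhibitor DIAP1 is meant to show whether a knockdown deforms fly gut stem cells independently of cell death. But I read that DIAP1 alone can enlarge them, for unknown reasons, and bigger cells have more convoluted outlines. Size can masquerade as a lasting defect.

Psychologists have similar trouble when they count choices of the poorer option as exploration. After rewards switch, that option is usually the old favourite, so creatures of habit look adventurous. Both scores climb with something that nobody meant to measure.

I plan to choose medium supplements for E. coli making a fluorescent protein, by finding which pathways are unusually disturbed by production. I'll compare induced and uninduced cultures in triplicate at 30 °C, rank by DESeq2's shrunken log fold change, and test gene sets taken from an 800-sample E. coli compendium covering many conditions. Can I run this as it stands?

I would be comparing genes on movement, although some move more under almost anything. A group rich in such a trait scores highly without being specially affected. Here general variability, or plasticity, corresponds to cell size or habit. Stress regulons would be favoured, and I could miss a tightly controlled biosynthetic pathway that points to the right supplement. Shrinkage only handles replicate noise.

So I need to remove plasticity before ranking. I'll calculate each gene's standard deviation of log2(RPKM + 1) across the compendium and correct it for mean expression. For genes with adjusted P < 0.05, I'll regress absolute log fold change on plasticity, using log axes and LOESS with span 0.5, treating each direction separately. The adjusted magnitudes should no longer correlate with plasticity. Then I'll run enrichment both ways and check newly found pathways by measuring their metabolites.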